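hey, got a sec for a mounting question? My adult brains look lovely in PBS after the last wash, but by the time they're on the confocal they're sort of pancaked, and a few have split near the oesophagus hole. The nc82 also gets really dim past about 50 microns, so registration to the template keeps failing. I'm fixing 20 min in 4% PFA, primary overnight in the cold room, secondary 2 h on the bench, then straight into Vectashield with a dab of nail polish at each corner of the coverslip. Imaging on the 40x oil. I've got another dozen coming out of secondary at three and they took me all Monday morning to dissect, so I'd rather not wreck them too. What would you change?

The coverslip is crushing them, so give today's dozen spacers. Stick two No. 1.5 coverslips about 5 mm apart on the slide, put the brains between them in Vectashield, bridge with a third and seal.

After washing, take them through 30, 50 and 70% glycerol, 10 minutes each, then Vectashield overnight at 4°C before mounting. This limits shrinkage.

The dimming is probably poor antibody penetration plus the oil/Vectashield refractive mismatch. Ramp laser power with depth for this batch. Next time, give nc82 (1:30) and the secondary two to three days each at 4°C in 0.5% Triton.

To separate the two, flip a brain and reimage. A persistently dark core means penetration. If the far side always fades, use a glycerol objective, or postfix, dehydrate, clear in xylene and mount in DPX.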